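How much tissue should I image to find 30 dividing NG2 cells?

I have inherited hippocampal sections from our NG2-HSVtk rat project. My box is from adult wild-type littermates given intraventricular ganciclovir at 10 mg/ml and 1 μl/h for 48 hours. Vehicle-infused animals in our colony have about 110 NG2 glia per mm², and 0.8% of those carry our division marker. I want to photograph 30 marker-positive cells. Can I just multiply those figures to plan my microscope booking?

Yes, that multiplication is the right starting point for your box.

It would fail in rats whose NG2 glia express HSVtk. In those animals, continuous ganciclovir kills the dividing cells, and their neighbors apparently divide to replace them and die in turn. At your dose, you would expect almost no hippocampal NG2 glia after two days, despite the low resting division rate.

Your sections, however, come from wild types. Without the viral kinase, the cells activate very little ganciclovir. There is no first wave of killing and thus no widespread vacancy to draw the others into division. Your baseline figures apply.

1. Confirm the animal numbers against the genotyping records. The dose was 10 × 1 × 24 = 240 μg daily, but the expected surviving fraction for this genotype is about 1.

2. Multiply density by the labeled fraction. You should find about 110 × 0.008 = 0.88 suitable cells per mm².

3. Divide your target by that density. You need 30 ÷ 0.88, or about 34 mm². Book time for around 45 mm², because rare cells turn up unevenly.

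4. Use the same section thickness and division marker as for the baseline. Require both NG2 and Olig2, so that you do not photograph pericytes by mistake.

5. Stay clear of the cannula track, where injury can stimulate division, and record the two hemispheres separately.

6. Count total NG2 glia in a few fields from each rat before the long session. The density should be close to the vehicle value. If it is far lower, recheck the staining and genotype, then consider nonspecific toxicity.

Experience with this ablation system is mixed across labs, so that quick count is worth doing. It also gives your colleagues a specificity control for their transgenic animals.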